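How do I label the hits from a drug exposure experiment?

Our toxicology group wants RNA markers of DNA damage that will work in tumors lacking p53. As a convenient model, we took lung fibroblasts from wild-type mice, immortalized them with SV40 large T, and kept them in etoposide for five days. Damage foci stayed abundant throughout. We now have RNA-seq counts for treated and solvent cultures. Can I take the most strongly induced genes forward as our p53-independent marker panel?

Not yet, because some of your best candidates may be p53 targets. Large T binds and restrains p53 but leaves its gene in place. Under heavy, lasting damage, such as telomere uncapping, mouse fibroblasts made this way can still induce p53 targets and stop dividing. Five days of abundant foci should make you expect something similar, and a panel picked from those genes could fail in the tumors you care about.

Start by confirming the Trp53 status of your stock. Unless it has lost the gene's function during culture, regard p53 as present and inhibited.

The most valuable step uses the counts you already have. Order every tested gene from most induced to most repressed, and run enrichment analysis with the Hallmark p53 set and a senescence set. Inspect Cdkn1a, Mdm2 and Gdf15 individually. Cdkn1a alone settles little because other pathways induce it, but a coordinated rise means you cannot call this experiment p53-independent.

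Next, measure those transcripts by quantitative PCR relative to solvent controls. Replate treated cells for a colony assay to see whether a subpopulation keeps growing, since it could weaken the bulk signal. If you add a respiration readout, express it per unit of citrate synthase activity, because enlarged cells can consume more oxygen merely by holding more mitochondria.

Apply the same care to markers that failed to appear. Look at the pathway result before blaming large T, and retest important absences in primary lung fibroblasts.

I am extrapolating from limited evidence on uncapped telomeres, so your own data must decide whether etoposide behaves alike. I would not carry the expectation over to a brief, low dose or to human cells. Enrichment also does not prove dependence. To earn the label you want, show that each candidate still rises in cells with Trp53 knocked out.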